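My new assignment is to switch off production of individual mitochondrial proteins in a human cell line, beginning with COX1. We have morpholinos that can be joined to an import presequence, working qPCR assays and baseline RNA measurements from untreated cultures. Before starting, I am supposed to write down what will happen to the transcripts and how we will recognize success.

Knowing that a morpholino cannot cut RNA doesn't tell me what a cell will do with the blocked message. For COX1, my forecast is a rapid, pronounced and selective fall. Silencing in isolated organelles leaves the message in place, but I am working with whole cells. Since experience differs among labs and the depletion evidence covers just one line, I'll treat the forecast as something to test.

I'll aim within roughly the first 40 nucleotides, begin near 2 µM conjugate with an endosomal delivery reagent, and adjust the dose for our cells. Success will mean less newly labeled COX1 under emetine, which should be apparent within three hours. Total protein will lag by days.

Then I'll collect RNA from a few hours out to three days. For each sample I'll subtract reference Ct from target Ct, subtract the corresponding control difference to get ΔΔCt, and take 2^(−ΔΔCt). I need a nuclear reference and several untouched mitochondrial messages, plus a mitochondrial DNA measurement. If only COX1 drops during the first two days, I shouldn't blame toxicity. A slight general dip on day three wouldn't surprise me.

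To separate attachment from blockade, I'll use a second morpholino around position 200, something a scrambled sequence cannot replace. I expect it to leave the RNA alone, and I'll confirm that translation carries on.

Next comes thiamphenicol, on its own and together with the blocker, with synthesis and RNA measured each time. Loss under the drug but not the internal oligo would suggest that impaired translation is responsible. Still, inhibiting ribosomes is an unreliable way to lower this message. For unexplained reasons, some labs get less, some more and some the same. Claiming degradation would also require half-life data.

Finally, I'll repeat everything for each new gene. COX1 may be unusual, and blocked synthesis with unchanged RNA still counts as success.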